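Peak-picking software is meant to separate real ions from noise in metabolite mass spectra. On TripleTOF instruments, its default intensity filter keeps most main ions but removes faint companions, without which a compound's mass cannot be assigned.

Three-dimensional genome models suffer similarly when rare contacts between chromosomes are filtered out. Local folding looks fine while whole chromosomes sit in the wrong places. Each filter suits conspicuous cases and consistently sacrifices another class. Consider this kind of booking request.

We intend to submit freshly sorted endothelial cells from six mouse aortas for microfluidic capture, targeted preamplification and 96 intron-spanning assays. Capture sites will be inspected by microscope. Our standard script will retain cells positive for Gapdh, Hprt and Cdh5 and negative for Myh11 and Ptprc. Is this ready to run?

The script allows no exceptions, so real cells that differ from the textbook profile will be lost wholesale, like the faint ions and rare contacts. Although data are few and the explanation unknown, aortic endothelial cells can all show weak Myh11. A good preparation could be reported as containing no endothelium.

A spectrometrist can switch the filter off, but you cannot, because sorted samples contain real contaminants. We ask you to grade Myh11 instead. Submit smooth muscle from the same aortas, and start with a cutoff midway between the populations' median Cts, provided they separate clearly. Retain Cdh5-positive cells with higher Cts or undetected Myh11. Add Gpr116 and Eltd1, which should generally be present, and the muscle markers Lgr6 and Mrgprf, which should be weak or absent. Leave the Ptprc rule unchanged.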